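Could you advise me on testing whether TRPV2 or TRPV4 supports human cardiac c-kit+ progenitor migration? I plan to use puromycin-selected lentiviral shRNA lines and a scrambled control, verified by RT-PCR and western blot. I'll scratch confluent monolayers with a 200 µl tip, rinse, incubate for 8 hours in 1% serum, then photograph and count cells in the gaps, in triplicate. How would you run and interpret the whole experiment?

Let's start with what puts a cell in the gap: it crawls in, is born there, or settles there after scratching. Rinsing removes most loose cells, and a time-zero photograph accounts for those left behind.

Could slower division masquerade as slower migration? With a doubling time of roughly 24 to 48 hours, freely growing cells would increase by about 12 to 26% in 8 hours. Ours are confluent and in 1% serum, so the increase is probably nearer 5 to 10%, and only the difference between lines matters. If neither channel affected movement, even complete growth arrest would lower the count only slightly. It could not plausibly produce a drop of a third or a half, so we don't need mitomycin C.

We would also see fewer cells if a knockdown line were sparse or detaching. That would have to be substantial, and it would show in our photographs of the flanking monolayer.

So we run it as planned. We confirm knockdown, plate all lines to equal confluence without puromycin, scratch, rinse and add 1% serum. We photograph marked fields with similar gap widths at 0 and 8 hours, count cells inside the original boundaries, and express each line relative to scrambled. A clear reduction means that channel supports migration under these conditions, particularly if a second hairpin agrees. Unchanged counts despite good knockdown mean it is not detectably required, although residual protein or the other channel could be sufficient.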